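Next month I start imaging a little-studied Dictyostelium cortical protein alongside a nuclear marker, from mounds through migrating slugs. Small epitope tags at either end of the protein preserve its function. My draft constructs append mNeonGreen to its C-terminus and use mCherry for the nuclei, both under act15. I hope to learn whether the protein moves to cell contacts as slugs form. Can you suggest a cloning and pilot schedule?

Begin by reversing the green fusion to read mNeonGreen, linker, your protein, stop codon. In your draft, mNeonGreen has a free C-terminus, which can cost it most of its signal by the time slugs form, however good the amoebae look.

Clone your original design and a C-terminal Achilles fusion in the same round, using one vector and promoter. You need this comparison because the benefit of reversal is known only for Lifeact, and the fading itself is not seen in every lab. For red, choose mScarlet-I, since mCherry fusions can aggregate in slugs.

Once transformants are ready, image them during growth, then develop about ten slugs per construct with no unlabeled cells added. Survey each whole slug, as a few attractive cells can disguise general failure. Measure front and rear at unchanged settings, remove background, and divide median slug brightness by median brightness during growth.

Proceed with the reversed fusion if its ratio approaches that of Achilles, and otherwise use Achilles. Finally, rule out aggregates and verify any contact enrichment by immunostaining your epitope-tagged protein.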